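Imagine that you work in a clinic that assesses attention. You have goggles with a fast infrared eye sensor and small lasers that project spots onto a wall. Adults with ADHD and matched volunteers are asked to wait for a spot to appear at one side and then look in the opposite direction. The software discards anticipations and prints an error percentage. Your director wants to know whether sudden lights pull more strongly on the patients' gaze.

Think of three people who could earn the same poor printout. One is strongly drawn to the light, another occasionally loses track of the instruction, and a third simply responds early. Your director is asking about the first, and the percentage cannot tell them apart.

What separates them is how accuracy depends on the time from light to eye movement. So your biggest job is to reprogram the task. Show the central spot for about a second, and tell people to go when it vanishes, even if they must guess. Flash the side spot for 100 ms, unpredictably 0 to 350 ms later. Give them 450 ms from the go signal, and switch off that anticipation filter.

Pilot until the light-to-movement intervals run from zero to 300 ms, with plenty between 70 and 170. Train people until they are stable, and book repeat visits, because you need several thousand trials each.

Now score the first movements. Within 45 degrees of the goal is correct, within 45 degrees of the light is an error, and anything else gets its own table. Pool the gaps, slide a 30 ms window along the intervals, and plot each person's correct responses divided by correct plus errors. Fit the larger of two sigmoids, one falling from a half and one rising.

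You should see chance, a dip near 100 ms, and a climb. Where the climb passes 75 percent is recovery time, your main comparison. The average shortfall below a half in a fixed early window, counting values above a half as zero, is capture. One minus the plateau is the lapse rate. Bootstrap the trials, see whether individuals agree, and try other angular limits.

Laboratories have had mixed results, so confirm this shape on your own goggles. Without time pressure, people often make reflex-like errors at 160 to 250 ms, so lateness alone never proves a lapse. Find each group's plateau first, and allow more time if it lies beyond 300 ms.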